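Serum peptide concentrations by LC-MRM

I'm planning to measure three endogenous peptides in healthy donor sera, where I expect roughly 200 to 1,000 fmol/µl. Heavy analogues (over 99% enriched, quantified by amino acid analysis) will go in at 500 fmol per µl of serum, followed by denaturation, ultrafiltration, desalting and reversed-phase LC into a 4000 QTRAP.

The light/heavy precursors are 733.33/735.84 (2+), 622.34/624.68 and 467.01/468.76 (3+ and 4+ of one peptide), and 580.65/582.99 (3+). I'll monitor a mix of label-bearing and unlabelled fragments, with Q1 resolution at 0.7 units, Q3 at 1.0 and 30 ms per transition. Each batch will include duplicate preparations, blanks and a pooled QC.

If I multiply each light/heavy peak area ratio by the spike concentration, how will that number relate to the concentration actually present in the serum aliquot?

Peptide isotope dilution is most familiar with doubly charged tryptic peptides, whose heavy partners are well separated in m/z and mix freely with them. Endogenous serum peptides can carry more charge and bind to proteins, so both assumptions deserve examination.

Higher charge narrows the spacing, and unlabelled fragments leave Q1 as the only means of distinguishing the coeluting partners. The separations here are 2.51, 2.34, 1.75 and 2.34 m/z, corresponding to about 5 Da for the first peptide and 7 Da for the others. A 0.7-unit window extends roughly 0.35 to either side, so even the closest pair is comfortably resolved. Natural isotopes do reach the heavy window, but mainly through M+5 for the first peptide, roughly half a percent of its monoisotopic signal or less, and still weaker peaks for the others. With expected ratios of 0.4 to 2, the resulting error is about 1% at most. Unlabelled material in the standard is similarly minor: even a full 1% would add only 5 fmol/µl, or 2.5% at the lowest expected level.

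Serum could also treat the two forms differently, by retaining natural peptide on carrier proteins or degrading the spike before mixing is complete. Spiking first and denaturing promptly before ultrafiltration releases bound peptide and curbs proteolysis. Subsequent filtration losses, desalting losses and ion suppression are then shared and cancel in the ratio.

The light/heavy ratio for matching transitions, multiplied by 500 fmol/µl, should therefore closely estimate the concentration in the aliquot, with no overlap correction needed. Accuracy of roughly 10 to 20% is a reasonable expectation, set mainly by the standard's assigned concentration, pipetting and integration. The 3+ and 4+ ions of the shared peptide should give the same answer.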